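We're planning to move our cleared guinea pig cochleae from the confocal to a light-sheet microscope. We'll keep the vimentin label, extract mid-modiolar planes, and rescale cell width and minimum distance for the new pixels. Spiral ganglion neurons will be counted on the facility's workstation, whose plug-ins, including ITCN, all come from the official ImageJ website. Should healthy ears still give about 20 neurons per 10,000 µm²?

Along with the microscope, you are adopting someone else's copy of the analysis tool. Rescaling carries over the settings you know about, but any that are fixed inside that copy come with it. If one of them lowers the bar for detection, the totals can rise without there being any more to see.

The facility's ITCN is one of two versions, and reportedly runs at threshold 0.0 with no means of altering it. On confocal sections it counts roughly 1.6 times as many neurons as a person, probably because minor fluctuations in brightness qualify as cells. That would turn 20 into about 32. Light-sheet images have different noise and background, so I suspect an overcount but can't promise its size. You could easily credit the new microscope with revealing neurons that the confocal missed.

Open the plug-in and look for a threshold box. If it is missing, ask for the UC Santa Barbara version and start at 0.1. Then run a set of areas from every turn at both 0.0 and 0.1, and have someone count those areas blind. This should show whether there is an excess and whether 0.1 suits your images. Confocal counts made at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate, but for the light sheet, use your own ratio of manual to automated totals.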